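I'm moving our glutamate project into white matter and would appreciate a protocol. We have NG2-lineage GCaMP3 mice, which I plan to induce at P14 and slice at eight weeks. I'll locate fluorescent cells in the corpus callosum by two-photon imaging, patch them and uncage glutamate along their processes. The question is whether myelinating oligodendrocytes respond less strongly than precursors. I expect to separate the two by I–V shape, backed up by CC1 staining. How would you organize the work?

Your comparison depends on showing that the linear cells actually make myelin. In barrel cortex layer IV, at least one NG2-lineage GCaMP3 line induced at P3–P5 yields fluorescence-picked cells that are linear and CC1+/NG2− but have no myelin basic protein (MBP). Your region and induction age may behave differently, so allow for this until you have staged your own cells.

Start with fixed callosal sections from eight-week-old animals induced at P14. Stain with anti-GFP, CC1 and anti-MBP, and see how readily you find GFP+/CC1+ cells whose processes continue into MBP+ sheaths.

Next, run a pilot using your intended two-photon targeting, with 5 mM biocytin in the pipette. After fixation, leave the slices overnight in 1% Triton X-100 plus 10% goat serum. Incubate for four nights in that solution with anti-MBP at 1:100, and include CC1 and NG2 in your staining. Wash, then allow two days at 4 °C in secondary antibody and fluorescent streptavidin. Collect confocal stacks at 0.3 µm intervals. You will have the stages roughly a week after recording.

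Spend most of your care on reading those stacks. The callosum is crowded with other cells' myelin, so follow the filled process into the sheath. Where myelin at the cell's depth is unstained, leave the cell unscored.

If the pilot cells have sheaths, keep your targeting and continue staining. If they lack MBP although labeled myelinating cells are common in the sections, your selection is overlooking those cells, and I would first try a reporter with verified brightness in mature oligodendrocytes. If the sections also offer few, I would try marking myelinating cells by a route independent of this line.

For the glutamate analysis, compare precursors with sheath-confirmed cells. Present the other linear, CC1+ cells separately as putative differentiating oligodendrocytes chosen by live two-photon fluorescence.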